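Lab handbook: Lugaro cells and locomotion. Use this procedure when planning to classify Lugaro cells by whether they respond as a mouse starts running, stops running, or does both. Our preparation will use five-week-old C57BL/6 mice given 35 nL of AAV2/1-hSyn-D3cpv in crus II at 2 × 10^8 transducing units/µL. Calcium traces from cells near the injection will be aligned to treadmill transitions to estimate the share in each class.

A hasty classification at three weeks could describe only survivors. Nearby interneurons bleb and die after about day 6, judging by appearance alone.

1. Take pilot stacks every 2–3 days from day 3, because batches may differ.
2. If damage appears, pretreat subsequent mice with 15% D-mannitol in PBS (30 mL/kg, intraperitoneally) 15 minutes before virus, and mount windows 24 hours later. This extends imaging to around day 12.
3. Record from days 3–4, since expression is already sufficient.
4. Finish 2–3 days before blebs appear under your chosen protocol, to leave a margin.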